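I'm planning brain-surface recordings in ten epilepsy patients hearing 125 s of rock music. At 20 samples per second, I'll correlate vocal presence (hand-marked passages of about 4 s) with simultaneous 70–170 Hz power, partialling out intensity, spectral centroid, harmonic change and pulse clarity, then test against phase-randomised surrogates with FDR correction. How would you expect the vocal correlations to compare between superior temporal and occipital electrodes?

Power at 70–170 Hz largely tracks population firing beneath the electrode. Superior temporal cortex responds strongly to voices, whereas occipital cortex has little reason to follow them.

Your zero-lag comparison ignores a cortical delay of roughly 100 ms, but that is two samples in a passage of about 80. Only the edges are misaligned, costing roughly 5% of the correlation if passages and gaps are similar in length. The delay would need to approach a second to matter much.

Vocals may also coincide with louder or brighter music, which would drive auditory cortex without any voice sensitivity. Your covariates remove the main such effects, and singing should retain plenty of independent variation. If nothing tracked the vocals beyond those features, both regions would resemble the surrogates, which preserve the slow autocorrelation.

I'd expect clearly stronger, mostly positive partial correlations over superior temporal cortex, with a much larger share of electrodes surviving FDR correction, although not every temporal site will respond. Occipital correlations should sit near zero, with few or none significant. The zero-lag analysis is adequate for that comparison.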